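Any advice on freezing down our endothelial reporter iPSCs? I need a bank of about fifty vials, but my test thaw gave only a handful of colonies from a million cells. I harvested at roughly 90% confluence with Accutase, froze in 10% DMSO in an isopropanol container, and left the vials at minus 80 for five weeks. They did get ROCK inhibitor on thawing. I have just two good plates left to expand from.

I suspect overgrown cells at harvest, compounded by five weeks at minus 80. Prove the method before committing either plate to the bank.

1. Keep one plate going as insurance, and expand the other to roughly eight to ten six-well plates.
2. Harvest at 60 to 75% confluence, a day after feeding, as small clumps using 0.5 mM EDTA.
3. Freeze about a million cells per vial in cold CryoStor CS10, starting cooling promptly and working in small batches.
4. Transfer to liquid nitrogen the next day.
5. Thaw quickly, dilute dropwise, spin, and seed into one or two coated wells with 10 µM Y-27632 for 24 hours.

Trial three vials while expanding. If recovery stays poor, check your coating and ROCK inhibitor on freshly passaged cells. Test the final bank for mycoplasma and karyotype.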